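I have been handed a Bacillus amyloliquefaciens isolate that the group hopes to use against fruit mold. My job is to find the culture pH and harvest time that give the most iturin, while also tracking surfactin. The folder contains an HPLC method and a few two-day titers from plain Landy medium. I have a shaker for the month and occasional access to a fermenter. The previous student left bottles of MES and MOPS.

A rushed screen could tell me that acidity hurts production when the real culprit is the buffer. MES at 100 mM can lower B. subtilis lipopeptide titers severalfold, so I will neither assign it to the acidic flasks nor mix it into all of them. The evidence is narrow, an impurity might be responsible, and my species may behave differently.

First, I will make Landy medium with MOPS alone at 100 mM, or 20.9 g/L of free acid. I will adjust complete portions to pH 6.0, 6.5, 7.0 and 7.5 at growth temperature and filter-sterilize them. Each gets triplicate flasks, as does an unbuffered control.

Second, I need to know where buffering is weak. Capacity is 2.303 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(pKa − pH)). Taking the pKa as 7.2 gives roughly 13, 32, 55 and 51 mM per pH unit, respectively. I can accept extra acidification from 6.0, but holding that value would require the fermenter.

Third, any other buffer must be tested against MOPS at an identical starting pH before I adopt it. If the titers disagree, I will run cultures under automatic pH control with and without that buffer to distinguish inhibition from drift.

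Fourth, I will measure pH, dry biomass, iturin and surfactin every 12 hours for at least 72 hours, and longer if either product is climbing. Surfactin can accumulate mostly after the second day. Mycosubtilin, a member of the iturin family, can decline in stationary phase, so I will watch for a peak in my product too.

Finally, I will select pH and harvest time together, using titer, product per gram of dry biomass per hour, and the iturin-to-surfactin ratio. I will inspect the actual pH curves before crediting the starting value. Normal growth with less product than the unbuffered control would make me suspect the buffer, even MOPS.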